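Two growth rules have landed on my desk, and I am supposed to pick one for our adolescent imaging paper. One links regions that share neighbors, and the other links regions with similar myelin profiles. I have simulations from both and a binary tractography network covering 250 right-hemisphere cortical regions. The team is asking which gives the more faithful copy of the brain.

Most people would take the lower max(KS), comparing cumulative distributions of degree, clustering, betweenness and edge length and keeping the widest gap. But that would largely be a contest over short-range wiring. The score is comparatively forgiving when a long edge has the right length and the wrong endpoints, and those errors do most to move hubs.

I want to see how forgiving it is here, since the evidence for the size of this effect is thin. I'll gradually trade our real edges for unused pairs at similar distances, touching each once, starting from the shortest, from the longest, and at random. About 30 repeats per order will give me average curves for each KS component and degree correlation.

Then I'll judge both rules on degree rank correlation and the percentage of real edges over 90 mm that they reproduce. I'll report the under-30 and 30–90 mm bands too, with false-edge percentages throughout. If both miss the long edges, I'll tell the team that neither is a faithful copy, whichever scores lower.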